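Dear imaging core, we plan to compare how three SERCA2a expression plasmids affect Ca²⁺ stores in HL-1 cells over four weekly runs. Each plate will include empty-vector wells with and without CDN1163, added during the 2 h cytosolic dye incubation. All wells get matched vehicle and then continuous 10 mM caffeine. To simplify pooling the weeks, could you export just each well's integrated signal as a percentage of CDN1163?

Thanks for asking before the first run. That export would reduce each curve to one number and tie it to a drug-treated anchor. Totals blend size with duration, and if the anchor alters duration by some other action, the distortion spreads through the dataset and can't be untangled afterwards.

Your plasmids are meant to increase stored Ca²⁺, whereas decay in caffeine mostly reflects export from the cell. Beside a slowly decaying anchor, even a successful construct would look feeble.

CDN1163 is such an anchor. At 2 h it gives higher peaks, but half-decay also increases with dose, from about 3 s to nearly a minute, possibly because Na⁺/Ca²⁺ exchange slows. Other SERCA activators give 3–5 s, so extra pump activity needn't reproduce it.

We suggest pooling on 100 × ΔF / mean ΔF of that plate's empty-vector vehicle wells, where ΔF is peak minus baseline. We'll sample at least every 2 s for three minutes and send full traces, plus each well's half-decay so that you can flag marked slowing. Keep the CDN1163 wells as a weekly responsiveness check, outside the normalisation.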